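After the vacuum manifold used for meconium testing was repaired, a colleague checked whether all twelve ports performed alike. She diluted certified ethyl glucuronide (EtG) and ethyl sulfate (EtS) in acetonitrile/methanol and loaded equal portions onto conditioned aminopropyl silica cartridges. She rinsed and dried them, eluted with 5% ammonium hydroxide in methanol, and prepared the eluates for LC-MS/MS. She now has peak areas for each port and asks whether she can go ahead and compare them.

She can, because her elution suits what she loaded. Methanolic ammonia causes trouble when a cartridge also holds meconium components, which come off with the analytes and interfere with their measurement. Such samples call for ammonia in acetonitrile to collect EtS, a wash with 1% formic acid in methanol, and then 3% to collect EtG.

Her cartridges received only certified compounds and solvent, so they held no meconium components to release. A single basic elution recovers both compounds almost completely under those conditions. Splitting it into stages would add handling variation to a check meant to reveal differences between ports.

She should calculate the mean area and relative standard deviation for each analyte and apply the laboratory's usual precision limit. If one port stands out, she should inspect its seal and flow, then repeat that position with a fresh cartridge. If the ports agree, she can sign off the repair on the data she already has.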